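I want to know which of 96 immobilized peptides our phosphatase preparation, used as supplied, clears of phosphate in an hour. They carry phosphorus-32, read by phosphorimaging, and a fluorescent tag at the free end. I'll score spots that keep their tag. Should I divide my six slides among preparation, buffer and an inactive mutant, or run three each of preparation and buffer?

Best answer: A disappearing signal with a buffer-only control is worth querying, because added material can suppress a readout just by occupying a surface. On antibody-stained arrays, bound phosphatase could cover the phosphate and pass for activity. Those experiments need tests of catalysis, retained protein and product formation before anyone names substrates.

But masking needs a probe that can be kept from its target, and you have none. Beta particles from phosphorus-32 pass straight through a layer of protein, so a covered phosphate still counts. The tag also tells you that the peptide remains attached, and your question concerns the preparation as a whole.

Take the second option. Wash and expose all six slides alike, and calculate each peptide's loss as 1 − (treated signal / buffer signal).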